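Switching something off often leaves enough activity to spoil a baseline. The immune protein HLA-A2, mutated to escape recognition, can still trigger T cells, probably because they respond even to a weakened partner. The intended negative control then gives a positive signal.

Similarly, people asked to suspend their aiming strategy during a reaching test probably retain a little of it, which gets counted as unconscious adaptation. The mechanisms differ, but both reference conditions read high.

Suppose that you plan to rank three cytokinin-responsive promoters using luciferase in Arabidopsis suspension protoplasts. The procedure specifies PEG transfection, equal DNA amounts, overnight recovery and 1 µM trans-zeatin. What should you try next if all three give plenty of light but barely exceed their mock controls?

The ranking relies on an idle reference, and idling systems can amass product. Here the mock wells are the imperfect negative: hormone-free expression probably loads them, and the treated wells, with enzyme. All three promoters would look weak. Overnight recovery masks most induction even while endogenous targets respond, so change the timing before redesigning any control.

1. Transfect in the morning and rest the cells for 6 hours at about 25°C.
2. Split each transfection into at least four wells per condition, and add 200 µM D-luciferin.
3. Record the baseline for one hour.
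4. Add hormone or mock, read for up to 10 hours, and compare the areas under the curves.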